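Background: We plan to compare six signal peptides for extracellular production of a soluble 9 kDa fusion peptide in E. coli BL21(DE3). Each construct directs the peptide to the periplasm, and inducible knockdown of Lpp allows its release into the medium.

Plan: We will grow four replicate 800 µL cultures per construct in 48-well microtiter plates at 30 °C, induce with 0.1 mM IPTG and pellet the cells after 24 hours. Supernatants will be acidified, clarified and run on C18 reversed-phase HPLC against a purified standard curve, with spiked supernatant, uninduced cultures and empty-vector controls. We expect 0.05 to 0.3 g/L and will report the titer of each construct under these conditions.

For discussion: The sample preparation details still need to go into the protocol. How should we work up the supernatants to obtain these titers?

At 0.05 to 0.3 g/L, a 20 µL injection would contain 1 to 6 µg of peptide, which should be comfortably measurable by UV on an analytical C18 column. We therefore have no need to concentrate the samples. Precipitation, drying or solid-phase extraction would add opportunities for loss without providing sensitivity that we need.

The amount of acid deserves a little thought. We want the sample near the pH of the mobile phase, so that the peptide chromatographs consistently and acid-insoluble material drops out before injection. Once we reach about pH 2, more acid offers little benefit, and harsh treatment could start bringing our peptide down with the host proteins. The amount needed depends on how strongly the spent medium is buffered, so it makes sense to specify the final pH. Our spiked supernatants, carried through the same workup, will already reveal any substantial loss to the pellet or the plastic.

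Lpp knockdown will release other periplasmic proteins, which could overlap with our peak. The empty-vector and uninduced cultures address that background, and the purified standard fixes the expected retention time. All six constructs should yield the same mature peptide after signal cleavage, so one standard curve serves them all. Some product may remain in the cells or degrade during the 24 hours, but we are reporting what is present in the medium under these conditions. Those effects are part of that result and do not call for extra sample preparation.

We can be fairly confident that the planned workup is right, and should go ahead with it. After pelleting the cells, we will transfer a fixed volume of each supernatant and add a fixed volume of 10% trifluoroacetic acid, chosen to bring the spent medium to about pH 2. We will mix, spin at about 16,000 × g for ten minutes and inject 20 µL of the clear liquid. Each titer is then the concentration read from the standard curve, corrected for dilution by the acid.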